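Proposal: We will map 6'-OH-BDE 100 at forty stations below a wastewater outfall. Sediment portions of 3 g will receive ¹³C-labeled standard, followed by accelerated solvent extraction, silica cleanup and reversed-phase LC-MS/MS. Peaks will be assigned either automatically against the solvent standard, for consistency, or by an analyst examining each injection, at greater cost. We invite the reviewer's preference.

Review: The reference in your first option never experiences the harshest treatment that the samples do. Wherever that is so, the treatment may generate species that the reference scarcely shows, and the original is undercounted. Crystallographers can be misled in this way by a pure quinoline N-oxide whose oxygen shifts to a carbon within the protein crystal, probably under X-ray exposure.

Your extractor poses that risk. Both native and labeled 6'-OH-BDE 100 turn partly into an unidentified OH-pentaBDE with slightly shorter retention, and more so after extraction. Automatic matching would dismiss it as interference, depress recoveries and possibly erase the weak edge of your plume.

I favour the analyst, working to written rules. Establish the product's offset from an extracted matrix spike, and locate both peaks in the labeled channel of every injection. Require each native peak to coelute with its labeled partner and show the confirmation transition, since other congeners share these transitions. Budget for native spikes too, because correction may remain incomplete. For standards, blanks and samples, define the isotope dilution ratio as native parent plus product area, divided by labeled parent plus product area.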